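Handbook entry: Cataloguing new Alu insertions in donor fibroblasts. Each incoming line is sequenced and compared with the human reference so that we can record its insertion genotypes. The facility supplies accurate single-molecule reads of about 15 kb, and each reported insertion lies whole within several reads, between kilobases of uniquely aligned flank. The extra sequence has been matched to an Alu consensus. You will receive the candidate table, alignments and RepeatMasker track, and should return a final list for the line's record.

The customary filter is a small uniform pad around reference Alus, which falls short when insertions are inferred from short consensus matches. In such data, reads from Alu's ancestor, 7SL RNA, mimic insertions, requiring a 200 bp exclusion around 7SL annotations. Calls based only on pairs also need about one fragment length around reference Alus, because unusually long fragments look discordant.

Our reads contain the entire insertion and both flanks. Nothing is inferred from mate spacing, and a resident 7SL copy aligns in place without appearing as extra sequence. The customary filter is therefore appropriate.

1. Flag candidates within a small pad of reference Alus, sized to breakpoint uncertainty, since alignments can shift within similar sequence.
2. Inspect the flagged alignments and keep those showing an additional element, because new Alus can land beside old ones.
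3. Apply no wider exclusion, as it would discard directly observed insertions.
4. Confirm a random sample by PCR to estimate false discovery. Check gene disruptions individually, since later experiments may depend on them.
5. Enter the retained calls in the line's record.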